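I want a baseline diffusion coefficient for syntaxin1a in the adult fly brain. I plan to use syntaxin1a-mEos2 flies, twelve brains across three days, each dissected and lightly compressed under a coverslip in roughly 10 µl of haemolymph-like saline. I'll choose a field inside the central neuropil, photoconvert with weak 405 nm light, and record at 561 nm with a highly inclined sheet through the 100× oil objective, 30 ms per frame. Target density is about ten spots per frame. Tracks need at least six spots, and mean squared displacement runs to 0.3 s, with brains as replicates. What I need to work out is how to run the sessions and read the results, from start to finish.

The measurement assumes that spots are mEos2 and that their displacement reflects molecular motion. Fluorescent debris in the saline would have to supply a sizeable share of tracks to matter. This is unlikely inside neuropil, and free particles generally leave focus before six frames. An untagged brain imaged identically, together with a spot rate that responds to 405 nm light, checks this.

Localisation error and tissue drift do not cancel by averaging brains. Beads on glass would understate both, being brighter and free of tissue scattering, so a fixed tagged brain at similar depth gives a better floor. Static error mainly adds an intercept, while even a drift of 10 nm per second contributes only 3 nm over 0.3 s.

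The plan is sound. Keep temperature, depth, compression and time since dissection consistent, let each brain settle, and reject visibly moving recordings. Adjust photoconversion to hold about ten spots per frame, then track with fixed settings. Fit the first four lags to MSD = 4Dt + c, because six-spot tracks span only 0.15 s and later points represent longer-lived tracks. Display the curve to 0.3 s, where flattening suggests confinement. Report the mean and confidence interval across twelve brains as an apparent two-dimensional diffusion coefficient, alongside the fixed-tissue floor.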